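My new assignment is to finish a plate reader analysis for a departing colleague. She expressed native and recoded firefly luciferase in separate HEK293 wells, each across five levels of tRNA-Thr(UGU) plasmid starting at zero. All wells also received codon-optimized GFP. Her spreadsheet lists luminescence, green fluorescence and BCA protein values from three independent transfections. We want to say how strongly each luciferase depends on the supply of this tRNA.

Which column belongs in the denominator? Fluorescence is tempting because that GFP has hardly any ACA codons. Yet threonine tRNAs are in short supply in HEK293 cells, and this one can increase optimized GFP anyway. If recoded luciferase and GFP both doubled, I would wrongly declare that recoding had abolished the response. I would also understate the native gene's fold change by half.

So I will use the BCA column. For each luciferase, fold change is (luminescence/protein at a given dose) divided by (luminescence/protein at zero). I will put fluorescence through the same formula and give it its own panel. Unless that panel is flat, luciferase over GFP tells me only which responds more.

Protein values cannot correct for DNA uptake, so I will average the three transfections before comparing the sizes of the two responses. I should also titrate the tRNA against GFP alone, in case luciferase influences it. Before calling any gain translational, I need both mRNAs measured against an endogenous reference so that I can calculate protein per mRNA.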